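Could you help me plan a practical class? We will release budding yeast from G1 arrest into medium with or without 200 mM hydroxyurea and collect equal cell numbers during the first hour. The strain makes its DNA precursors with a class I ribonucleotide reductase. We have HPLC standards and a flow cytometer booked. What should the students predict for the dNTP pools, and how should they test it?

They should predict lower dNTP pools than in untreated S-phase cells. Slowed replication can cause precursors to accumulate when a drug leaves their synthesis running, as hydroxyurea can in organisms that use a class II reductase. Your yeast depends on a class I enzyme, which hydroxyurea inhibits directly. The textbook expectation of restricted supply therefore applies.

Run the ordinary comparison:

1. Split one arrested culture and release both halves together, adding drug to one.
2. Sample at release and at matched times afterward, using DNA content to identify when the control is in S phase.
3. Filter equal cell numbers quickly into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂.
4. Quantify the nucleotides against your standards, and divide each treated dNTP amount per cell by its matched control value.

Lower pools together with delayed DNA synthesis can be read as the expected result of reductase inhibition. Reports differ on how far each dNTP falls, so check all four in a practice run before writing the answer sheet.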